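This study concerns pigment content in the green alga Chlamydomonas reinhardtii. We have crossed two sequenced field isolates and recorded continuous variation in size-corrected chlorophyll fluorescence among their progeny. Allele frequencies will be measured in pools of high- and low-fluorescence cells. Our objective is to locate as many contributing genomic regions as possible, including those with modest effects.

The primary analysis will compare 5% tails sorted only after two further rounds of random mating and meiosis in large, unselected populations. Sorting the existing progeny could undercount loci, because linked alleles with opposite effects mask each other. Breaking those linkages should both reveal and narrow peaks. Additional meioses will take scheduling priority over repeated sorts, which largely raise the significance of exposed signals.

The rationale comes from yeast, where laboratories' findings are mixed. We will test its transfer by comparing replicated locus counts from first- and third-meiosis progeny at matched false discovery rates.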